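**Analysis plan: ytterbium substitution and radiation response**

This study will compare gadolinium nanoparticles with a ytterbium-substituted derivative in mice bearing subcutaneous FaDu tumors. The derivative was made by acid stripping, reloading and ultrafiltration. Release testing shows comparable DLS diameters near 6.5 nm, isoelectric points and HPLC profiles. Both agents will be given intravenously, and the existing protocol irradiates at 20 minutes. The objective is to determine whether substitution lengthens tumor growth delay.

An immediate comparison at 20 minutes could credit ytterbium with effects of slower clearance. Release testing does not demonstrate equivalent pharmacokinetics, and DLS can conceal 1–2 nm differences around the renal threshold. Because the supporting evidence is limited, timing will be determined experimentally.

**Size.** Both agents will undergo Taylor dispersion with ICP-MS and multi-Gaussian fitting. Capillary radius r, mean elution time t and temporal variance σ² give D = r²t/(24σ²). Diameter equals kT/(3πηD), using thermal energy kT and viscosity η. Equal diameters will not waive biodistribution.

**Timing.** At least three mice per agent will be sampled at 20 minutes, 1, 4 and 24 hours and 7 days after the treatment dose. We will quantify each metal in blood, tumor, kidney, liver, spleen and in-field tissues. Each selected interval must combine sustained tumor content with depleted blood and neighboring tissue. Peak uptake alone will not qualify.

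**Interpretation.** We will compare tissue and injected metal ratios, and investigate increased hepatic uptake by enzymes and histology. Unequal intervals will trigger additional arms with shared timing.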